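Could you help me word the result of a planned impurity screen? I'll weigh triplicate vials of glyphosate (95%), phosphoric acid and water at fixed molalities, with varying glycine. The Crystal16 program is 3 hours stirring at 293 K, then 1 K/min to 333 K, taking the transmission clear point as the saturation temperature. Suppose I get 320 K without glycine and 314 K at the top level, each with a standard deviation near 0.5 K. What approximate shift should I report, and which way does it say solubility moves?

A glyphosate crystal in one of these vials spends three hours stirring at 293 K, partly dissolving as the liquid approaches saturation. During the ramp, the liquid's capacity rises every minute and the crystal shrinks to keep up. It disappears after about 27 minutes without glycine and 21 minutes at the top level.

At 1 K/min, the last crystals can outlive the true saturation temperature, while the optics may lose sight of them slightly before they vanish. For a stirred fine powder, a rough estimate of the net error is a kelvin or two, which tight triplicates would not reveal. However, both sets share the same solid, loading, stirring and ramp, so most of that error cancels. To create the whole shift, glycine would have to remove six minutes of lag. If it adsorbed on the crystals, it would more likely slow dissolution and raise the clear point. Lag therefore qualifies the absolute temperatures much more than their difference, and a slower ramp would be needed only to refine them.

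Once dissolved, the glyphosate molecule is chemically stable over this time and temperature range, but its protonation depends on the liquid around it. Glycine takes up protons from phosphoric acid and glyphosate, so a change in speciation could contribute appreciably. That would still be a real solubility change in this mixture, although it prevents attributing the effect to a specific glycine interaction.

The shift to report is about −6 K, with a standard error near 0.4 K, and it means that solubility increases, because the same load dissolves at a lower temperature. Suitable wording would be: "At the highest glycine level, the clear-point temperature fell from 320 to 314 K (SD about 0.5 K, n = 3, heating at 1 K/min), indicating increased glyphosate solubility in this aqueous phosphoric acid mixture."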